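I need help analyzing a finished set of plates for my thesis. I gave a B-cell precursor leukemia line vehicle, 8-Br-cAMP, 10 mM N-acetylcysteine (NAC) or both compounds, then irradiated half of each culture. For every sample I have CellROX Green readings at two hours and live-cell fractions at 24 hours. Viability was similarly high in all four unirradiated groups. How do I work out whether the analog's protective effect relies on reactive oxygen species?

You can analyze this as an ordinary scavenger experiment. NAC misleads in these cells when it is paired with 8-CPT-cAMP or 8-pCPT-2′-O-Me-cAMP, because those mixtures cause apoptosis by themselves. You used 8-Br-cAMP, which lacks that interaction, and your unirradiated cells stayed healthy with both compounds present. There is no reason to discard the NAC data.

Begin with the CellROX readings, and confirm that NAC lowered ROS in irradiated cells receiving the analog. Without that decrease, unchanged survival would tell you little.

Next, divide each irradiated live fraction by that of its unirradiated half, and subtract the ratio from one. This gives the killing attributable to radiation. Vehicle killing minus analog killing is your baseline protection. NAC killing minus combination killing is the protection that remains under scavenging. Compare those two differences across independent repeats.

A smaller difference under NAC, together with reduced ROS, supports a role for oxidants, and agreement from another compatible antioxidant would strengthen the claim. Similar protection despite reduced ROS argues that the analog works by another route.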